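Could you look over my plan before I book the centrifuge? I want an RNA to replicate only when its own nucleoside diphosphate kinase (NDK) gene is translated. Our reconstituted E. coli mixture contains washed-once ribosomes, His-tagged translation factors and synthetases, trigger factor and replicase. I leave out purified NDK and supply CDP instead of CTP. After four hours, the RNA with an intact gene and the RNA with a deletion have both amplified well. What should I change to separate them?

Host NDK is probably entering with your other components. First, omit trigger factor. This chaperone is dispensable for translation, and its preparations can retain high NDK activity even after stringent repurification. Pass each remaining tagged protein through two successive affinity columns, starting with a high-salt, nonionic detergent wash. Wash the ribosomes twice in buffer containing 0.33 M KCl and 1% Triton X-100, pelleting each time, then exchange into low-salt buffer. Confirm that replication now responds to NDK mRNA. Expect lower translation yield, and keep some old mixture for checking expression.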